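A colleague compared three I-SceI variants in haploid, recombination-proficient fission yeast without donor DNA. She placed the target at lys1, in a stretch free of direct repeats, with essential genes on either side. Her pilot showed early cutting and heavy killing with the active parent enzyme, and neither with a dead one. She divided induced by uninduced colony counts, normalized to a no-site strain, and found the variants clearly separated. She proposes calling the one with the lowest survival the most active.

Her ranking is sound. Survival can hide cutting when a break lies near a dispensable chromosome end, because the cell can lose the tip and gain a new end by recombination at a repeat farther inward. Her target is internal, with essential genes on both sides, so losing the distal fragment would be fatal. Her pilot also ties cutting to killing, and the variants have not saturated the assay. She should report the normalized survival ratios as planned and take forward the variant that leaves the fewest survivors.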